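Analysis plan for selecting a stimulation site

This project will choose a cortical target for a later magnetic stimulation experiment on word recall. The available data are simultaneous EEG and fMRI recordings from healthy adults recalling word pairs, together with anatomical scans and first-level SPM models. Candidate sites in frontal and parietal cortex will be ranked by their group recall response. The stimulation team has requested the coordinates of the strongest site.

Ranking will wait until every candidate is confirmed to have been analysed. Local darkening, probably from EEG cables, can push cortex outside SPM's default mask, so a single participant could eliminate the best target unnoticed.

We will calculate each site's coverage in all individual and group masks and compare gaps with the mean functional images. Where omitted cortex retains signal, we will reduce the intensity cutoff, specify an explicit brain mask, re-estimate both model levels and verify coverage. Unrecoverable sites will be listed as not assessable instead of being ranked last.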